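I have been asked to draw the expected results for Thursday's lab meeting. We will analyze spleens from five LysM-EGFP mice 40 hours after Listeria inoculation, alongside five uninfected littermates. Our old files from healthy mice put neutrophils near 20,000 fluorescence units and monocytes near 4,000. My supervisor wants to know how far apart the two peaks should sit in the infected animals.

My first impulse is to keep the fivefold gap and widen both curves. But that treats EGFP as a fixed label, when it reports a promoter sensitive to activation and maturity. Once Listeria is established in the spleen, these cells are similarly bright. I will draw nearly coincident curves, with a ratio approaching one, and keep the gap for the littermates only. The evidence is thin and qualitative, so I won't promise an overlap percentage or say where the peaks meet.

To test the drawing, I need identities that owe nothing to EGFP. Within the CD11b-positive gate, I will take Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Keeping settings constant, I will overlay their histograms and calculate each animal's ratio of neutrophil to monocyte median EGFP.

I will trust a merger if the littermates separate and the surface staining stays clear. Comparing each subset with its uninfected counterpart will show which moved. If they do merge, anything we identify by green fluorescence alone gets labeled myelomonocytic.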